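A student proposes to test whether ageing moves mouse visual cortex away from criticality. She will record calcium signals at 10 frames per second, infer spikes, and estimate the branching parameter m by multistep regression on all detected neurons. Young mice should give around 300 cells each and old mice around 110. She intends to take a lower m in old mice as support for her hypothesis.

**Would that result be enough?**
No. In zebrafish habenula imaging, including fewer neurons lowers estimated m, which makes this a risk to check in cortex.

**How can she check?**
She should repeatedly sample each mouse's neurons at random, at several sizes, and plot average refitted m against size.

**What should she do next?**
Curves that stay flat between 110 and 300 justify using every cell. Rising curves make m a possible lower bound. She should then first try comparing ages at equal counts, averaged over draws, and report whether the difference holds there, next to her original result.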